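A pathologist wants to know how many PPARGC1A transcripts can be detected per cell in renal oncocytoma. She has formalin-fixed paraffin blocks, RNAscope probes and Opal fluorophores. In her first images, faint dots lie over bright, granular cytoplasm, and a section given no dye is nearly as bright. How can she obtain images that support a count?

Consider how a dot comes to be counted. Probes bind an intact stretch of RNA. AMP1, AMP2 and AMP3 build a tree on those probes. HRP attaches to the tree and deposits dye, which must then stand out from the tissue. Roughly:

Counted dots = transcripts × fraction bound by probes × fraction of those developed × fraction of those visible above background.

An alkaline peroxide photobleach raises the last factor, but its timing determines what happens to the others. Done before hybridization, it impairs staining, probably because alkali degrades RNA and lowers the fraction bound. No later amplification can recover a missed target. Done after detection, it risks destroying the dye. That leaves **the interval after AMP3 and before the first HRP reagent**, when the trees are built and reasonably tolerant, and neither enzyme nor dye has arrived.

The procedure follows from this.

1. Pretreat normally, keeping the kit's peroxide block, retrieval and protease.
2. Hybridize and complete all three AMP steps with their washes.
3. After a brief PBS rinse, lay the slides in a clear dish of freshly mixed 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Set it on a white lightbox for 30 minutes.
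4. Rinse thoroughly with sterile deionized water and then wash buffer to protect the incoming enzyme.
5. Apply HRP reagent, fluorophore and HRP blocker for each channel in turn.
6. Add any antibody stain, counterstain and mount.

This argument does not prove that every tree survives. The evidence is limited and qualitative, and RNA degradation is presumed. She should first image adjacent PPIB and dapB control sections, bleached and unbleached, at identical settings. Background should drop while PPIB counts hold and dapB stays essentially empty. Falling counts call for a shorter bleach at the same stage. If dots prove clear without bleaching, she can skip it. The derivation does not cover probes or amplifiers that already carry dyes.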